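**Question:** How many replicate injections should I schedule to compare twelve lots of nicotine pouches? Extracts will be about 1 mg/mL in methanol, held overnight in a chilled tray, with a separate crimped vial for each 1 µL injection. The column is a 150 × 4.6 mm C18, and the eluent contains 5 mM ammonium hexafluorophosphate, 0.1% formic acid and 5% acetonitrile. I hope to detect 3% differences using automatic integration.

**Best answer:** Most people would ask about evaporation, but chilled vials pierced only once take care of that.

Counting replicates assumes a reproducible peak, and yours depends on a low concentration of counterion meeting a sample in an unlike solvent. In that arrangement the peak's outline can change with every injection, even when the volume seems negligible. Why it does is an open question.

Your 5 mM hexafluorophosphate and 1 µL of methanol are just such a pairing, although the injection is below 0.1% of the void volume. The integrator might include a shoulder in one run and cut it off in the next. That could hide a real 3% difference or suggest a false one, and extra replicates would not repair the peaks.

Stabilize the shape first. Raise the salt to 20 mM in the aqueous component, or prepare extracts and standards in mobile phase. If neither is allowed, inject 0.5 µL. Then run the most concentrated extract six times and superimpose the traces, looking at shoulders, widths and tailing. Once those agree, use the scatter of the six areas to calculate your replicates, and the final retention time to build the schedule.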